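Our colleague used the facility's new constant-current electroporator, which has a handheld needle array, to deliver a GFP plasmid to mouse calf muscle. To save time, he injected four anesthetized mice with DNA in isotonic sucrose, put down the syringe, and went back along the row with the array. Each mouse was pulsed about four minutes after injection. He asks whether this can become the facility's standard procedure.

He should finish each mouse before injecting the next, with the instrument armed and the array ready to fire as the injection ends. Sucrose strengthens a constant-current field only while it keeps conductance down. Living muscle erases roughly 40% of that drop in one minute and the remainder by five, so working in batches probably sacrificed most of the gain and lowered expression. Recovery may differ with this array. He can check by dividing the voltage during treatment by the voltage in uninjected muscle at equal current. A ratio near one means no gain remains.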